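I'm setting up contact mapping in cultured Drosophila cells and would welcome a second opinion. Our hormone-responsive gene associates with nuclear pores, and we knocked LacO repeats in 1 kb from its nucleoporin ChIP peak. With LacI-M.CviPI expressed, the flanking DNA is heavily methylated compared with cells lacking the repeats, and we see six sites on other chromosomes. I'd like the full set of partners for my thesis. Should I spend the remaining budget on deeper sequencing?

I would spend it on another knock-in. Extra reads cannot recover regions that the enzyme never touched, and yours may be pinned against the pore. Budding yeast viewpoints that close to an attachment lose the large majority of their long-range contacts while labeling their flanks normally. Limited motion is the suspected reason. Whether flies behave this way is untested, so set this up as a check.

First, mark every nucleoporin peak upstream and downstream of the gene. Some fly nucleoporins also bind chromatin in the nuclear interior, so treat these as possible anchors.

Second, insert the same array about 8 kb from your peak and at least that far from the others. Avoid going much farther, since the partners may become less representative of the pore.

Third, run the old line, the new line and the repeat-free control with matched induction and depth.

A several-fold jump in distant sites with unchanged flanking signal would point to array position. Until you know, describe your six as the partners detectable 1 kb from the peak.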